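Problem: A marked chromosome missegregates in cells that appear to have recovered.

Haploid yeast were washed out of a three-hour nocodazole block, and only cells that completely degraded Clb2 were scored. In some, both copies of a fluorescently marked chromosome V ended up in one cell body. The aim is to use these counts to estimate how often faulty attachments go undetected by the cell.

Likely cause: The checkpoint may have detected trouble and been overridden. Following washout, slippage can account for over half of complete Clb2 degraders, so your filter does not select satisfied cells.

Remedy: Follow Mad2, Clb2 and the chromosome in separable colours, beginning in G1. Classify each cell as its Clb2 starts declining, treating Mad2 localization above 1.1 times the G1 maximum as slippage. Estimate undetected errors only from cells below that line. Until then, describe your counts as missegregation after APC/C activation, with checkpoint status unknown.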